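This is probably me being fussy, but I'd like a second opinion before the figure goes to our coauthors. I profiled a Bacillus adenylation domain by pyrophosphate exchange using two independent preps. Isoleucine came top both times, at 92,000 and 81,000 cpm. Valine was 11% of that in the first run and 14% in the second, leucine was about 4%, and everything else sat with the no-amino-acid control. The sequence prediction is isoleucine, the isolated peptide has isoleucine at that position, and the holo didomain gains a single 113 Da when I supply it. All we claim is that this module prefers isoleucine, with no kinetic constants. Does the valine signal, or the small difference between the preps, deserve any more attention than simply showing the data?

No, showing the data is enough, and I'd send the figure. The exchange profile, sequence prediction, isolated peptide and carrier loading all agree, which comfortably supports your claim that the module prefers isoleucine.

Some valine activation is just what you'd expect from an isoleucine domain. Valine is one methylene smaller and has the same beta branching, so the pocket has trouble excluding it completely. A signal of 11 to 14%, with a little leucine behind it, is ordinary side activity.

The two preps also agree well. A difference of about 12% in raw counts is easily accounted for by active enzyme fraction, pipetting or isotope decay between runs, and the ranking and proportions reproduced.

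For the figure, I'd normalise each prep to its own isoleucine value and plot both as individual points, without error bars or a significance test. Keep the no-amino-acid control visible, and put the two 100% values in the legend along with the substrate concentration and incubation time. In the text, something like this would do: "The domain preferentially activated isoleucine, with weaker activation of valine (11 to 14% of the isoleucine signal) and leucine (about 4%) in two independent preparations."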